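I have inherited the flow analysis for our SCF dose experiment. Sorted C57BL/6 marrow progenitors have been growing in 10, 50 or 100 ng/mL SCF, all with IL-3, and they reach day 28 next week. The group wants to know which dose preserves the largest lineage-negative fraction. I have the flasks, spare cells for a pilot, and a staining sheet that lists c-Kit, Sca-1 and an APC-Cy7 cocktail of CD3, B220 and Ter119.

These percentages come from counting cells below a fluorescence boundary, so any antibody that sticks can move a cell out of the count. After four weeks in IL-3, my flasks will probably hold mostly mast cells, which bind antibodies nonspecifically, and Fc block may not stop them. A fluorescence-minus-one (FMO) tube lacks the lineage antibodies, so its gate would turn that dim smear into apparent lymphoid or erythroid cells. The loss is roughly the mast cell fraction times the share crossing the gate, which could mean tens of points and could differ between doses.

1. I will add FcεRIα in its own channel, since mast cells can resemble c-Kit+Sca-1+ progenitors, plus CD11b and Gr-1 for myeloid cells.
2. Each dose gets a full stain, an FMO and an isotype tube. That last tube keeps the whole panel but swaps each lineage antibody for a control matched in isotype, fluorochrome and concentration.
3. In the pilot, I will find the lowest heparin dose that brings isotype staining near the FMO without dimming fresh marrow positives. All three tubes get it with Fc block before staining, while an extra isotype tube gets no heparin.
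4. Most importantly, I will gate above the dim population in the heparin-treated isotype tube, perhaps at its 99.5th percentile. Without heparin, I would still gate on isotypes.
5. I will estimate the artifact as the isotype percentage above the FMO boundary minus the FMO's own percentage. Those events should be mainly FcεRIα-positive and decline with heparin. Otherwise, I will examine dead cells, antibody excess and compensation.
6. I will confirm that fresh marrow positives clear my boundary, and check other dim channels against their own isotypes.
7. I will report FcεRIα-positive and FcεRIα-negative lineage-negative cells separately, with the progenitors among the latter.

The evidence is qualitative, and neither the titration nor the percentile is validated, so I need those checks.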